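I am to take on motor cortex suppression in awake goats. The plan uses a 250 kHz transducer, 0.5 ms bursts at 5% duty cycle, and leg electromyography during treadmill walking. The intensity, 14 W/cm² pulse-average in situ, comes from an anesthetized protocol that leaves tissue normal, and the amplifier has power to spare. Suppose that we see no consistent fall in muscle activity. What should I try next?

More power is tempting, but I notice that this dose has only been judged in subjects unable to react. A tissue check can pass an exposure that an alert animal won't ignore. If the animal is unsettled, its own movements can hide a small effect, and a stronger stimulus would make matters worse.

Most awake sheep shake their heads or move suddenly at about this intensity, despite negligible heating. Their suppression amounts to only a few percent. My goats might likewise give a false negative because the dose is too high. That is just a suspicion, as the cause in sheep is unknown and humans typically report no scalp sensation at higher intensities. Video should settle whether movements coincide with sonication and are missing from no-ultrasound runs.

So I will establish awake tolerance before considering any increase. Each goat gets a test of about ten seconds, and if it reacts, I lower the intensity and repeat until it stays calm. Sheep commonly settle near 5 W/cm², about a third of the anesthetized dose, and still show suppression, but goats must supply their own figure. Then I will rerun the walks at each animal's value, with matched off-target controls, looking for a reversible decrease on the side opposite the beam.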